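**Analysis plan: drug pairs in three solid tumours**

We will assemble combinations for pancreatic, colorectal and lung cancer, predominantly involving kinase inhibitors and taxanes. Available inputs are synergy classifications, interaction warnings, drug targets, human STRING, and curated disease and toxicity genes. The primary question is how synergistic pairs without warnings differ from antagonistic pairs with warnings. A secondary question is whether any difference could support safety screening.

These data arise from separate sources: synergy comes from growth assays, warnings from largely generic interaction records, and network position from the two drugs' pooled targets. Our groups thus differ in both synergy and warning status. For such pairs, raw separation places the synergistic unflagged group nearer disease and toxicity genes alike in most cancers, so it will serve only as a comparator.

**Primary analysis.** We will retain edges scoring above 400 and propagate from pooled targets by random walk with restart probability 0.5. Non-seed probabilities will be ordered and truncated at the elbow, defined by maximum distance from the line through the endpoints. Genes above it will enter positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes. Normalized scores will be compared within each cancer in both directions.

We expect mostly higher disease scores for synergistic unflagged pairs and higher general toxicity and liver injury scores for antagonistic flagged pairs. We expect cardiotoxicity and neurotoxicity to remain higher in the former.

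**Exploratory classification.** Set selection and cutoff fitting will be confined to training folds. Disease scores meeting their cutoff will count +1 and others −1, with toxicity counted inversely. Votes will be averaged within and then between categories, with positive values denoting effective pairs. Errors will be reported per cancer, since this rule misses about half of flagged synergistic pairs and can miss a cancer's flagged pairs entirely.

**Safety check.** Both methods will score held-out flagged and unflagged pairs matched for synergy and class. Controls will comprise random targets matched for number and degree, unrelated sets, and toxicity sets excluding disease genes. Persistent cardiac or neural signals will be compared with measured toxicity.

**Decision.** If separation identifies warnings reliably and enrichment does no better, we will keep separation. If enrichment is reliable, better and survives the controls, we will advance it for screening. If matching or the controls account for both signals, we will report group differences and make no safety claim.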